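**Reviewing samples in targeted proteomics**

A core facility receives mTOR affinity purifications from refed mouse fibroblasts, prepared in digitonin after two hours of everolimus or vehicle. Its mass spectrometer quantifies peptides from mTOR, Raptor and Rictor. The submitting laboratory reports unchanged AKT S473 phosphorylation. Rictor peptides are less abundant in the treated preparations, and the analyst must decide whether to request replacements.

Low Rictor alone is no reason to reject these samples. Brief everolimus exposure can reduce copurification of both Rictor and Raptor while AKT phosphorylation persists, because signaling in cells and survival through purification are different properties.

Judge capture by mTOR peptide abundance. Then express each partner relative to mTOR, and divide treated by vehicle values across at least four biological pairs. Report reproducible decreases as reduced recoverable association. Since this behavior is documented under few conditions, verify it with a reciprocal pull-down.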